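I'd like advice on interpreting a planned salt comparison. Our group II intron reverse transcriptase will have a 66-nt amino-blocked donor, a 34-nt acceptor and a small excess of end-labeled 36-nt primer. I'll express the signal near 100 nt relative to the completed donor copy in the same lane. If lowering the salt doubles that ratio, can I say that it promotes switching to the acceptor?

Uneven loading, the usual objection, cancels out because your ratio is taken within a lane.

The weaker link is inferring what a molecule is from where it runs. Different species can coincide, and a match to prediction discourages anyone from looking further. On a sizing column, for instance, a six-subunit protein can elute like the expected four-subunit form and falsely confirm a structure.

Your 100-nt signal could similarly include other cDNAs. If low salt favors those, you would report better acceptor switching when none had occurred.

Such products are known for this enzyme. It can jump to the end or middle of another donor despite the block, and free primer appears to start directly at template ends, giving about 102 nt here. Run no-acceptor controls at both salt concentrations. Excise the longer regions from each complete reaction, amplify without requiring acceptor sequence, and obtain about 100 independent reads apiece. Make your claim only if the increase survives counting just the completed donor copies that continue into acceptor.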